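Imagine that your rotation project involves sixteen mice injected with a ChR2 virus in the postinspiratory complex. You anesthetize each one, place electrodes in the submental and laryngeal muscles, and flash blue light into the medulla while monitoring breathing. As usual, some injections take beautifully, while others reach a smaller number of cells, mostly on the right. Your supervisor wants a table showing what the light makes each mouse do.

What would you predict for the poor injections? Most of us would expect the submental channel to go quiet, leaving a laryngeal burst or nothing. That can happen. But you may also get clear bursts on both channels, with the larynx peaking first. The activity sits inside the light pulse, and when you lengthen the pulse, it lengthens too. Perhaps the swallow pattern generator is only partly engaged. Call that a swallow and you inflate your count. Call it ordinary laryngeal activation and nobody learns that coordination failed.

So give each mouse water first, and learn its normal timing. If it won't swallow, check whether it is too deeply anesthetized. Then use five pulse lengths between 40 and 200 milliseconds, 25 times each, throughout the breath. Swallows come most readily during inspiration and just after it, so read little into late expiratory failures.

Now ask three questions. Is laryngeal peak time minus submental peak time positive? Does the activity carry on after a short flash? And when you regress burst duration on pulse duration, for that mouse and that pattern, is the line flat?

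Three yeses make a swallow. Two clear bursts with reversed peaks, confined to the flash and giving a rising line, go in their own column, headed atypical mixed response. Your remaining columns are for mostly laryngeal activity that follows the pulse, and for no response. Mark doubtful trials. Make sure water swallows pass your timing rules, but allow light-evoked ones to be smaller, even half the submental amplitude.

Finally, count labeled cells on both sides with the slides coded. Compare responses with total number and imbalance, and present the atypical mice separately. The evidence here is slim, supplies no cell-count threshold, and doesn't cover awake animals or other sites. To explore whether imbalance matters, light one side and then both in a well-labeled mouse.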